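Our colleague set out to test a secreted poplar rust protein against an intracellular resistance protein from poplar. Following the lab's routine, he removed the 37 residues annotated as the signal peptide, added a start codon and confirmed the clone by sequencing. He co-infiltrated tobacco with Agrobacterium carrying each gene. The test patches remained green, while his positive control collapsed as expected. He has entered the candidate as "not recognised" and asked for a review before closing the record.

The entry should read "unresolved". His control shows that the leaves could respond, but it says nothing about whether the shortened protein retained what it needs for stability or recognition. Predictions much past 30 residues deserve suspicion, and a handful of residues can separate no response from strong necrosis. Repeating the infiltration with this clone would leave that possibility untested. Simply switching to full length would also be inconclusive if negative, because there are effectors that work only once the signal peptide is removed.

He should first recover the complete spliced reading frame, including its own start and stop codons, as a PCR template. He should also consult at least one more cleavage predictor and note any different site.

The essential change is to test several starting points together. I suggest the unshortened protein, his existing construct, and deletions of 21, 27 and 32 residues, plus any site the second program proposes. Deleting k residues means placing a new start codon before nucleotide 3k + 1 and retaining everything through the stop, so the new truncations begin at nucleotides 64, 82 and 97. If time is short, the unshortened protein and the 21-residue deletion come first.

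He should keep the vector constant, infiltrate each construct both with and without the resistance gene, and retain his positive control. One construct that reliably produces resistance-gene-dependent necrosis is evidence of recognition. A better response from the unshortened protein than from his original clone would suggest that he had cut away too much. If none responds, resistant and susceptible poplar lines are worth testing where practical, as they may expose a faint reaction.

His report should not present a working boundary as the true cleavage site. It should also acknowledge that these deletion lengths are provisional, since the frequency of such failures is unknown.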